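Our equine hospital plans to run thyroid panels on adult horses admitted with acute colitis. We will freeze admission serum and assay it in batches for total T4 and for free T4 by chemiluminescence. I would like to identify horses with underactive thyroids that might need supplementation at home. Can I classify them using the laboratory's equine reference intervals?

I would not classify them from admission samples alone. Dogs hospitalised with acute illness can have low free T4 alongside low total T4 without being hypothyroid, whether it is measured by dialysis or chemiluminescence. Canine results also differ widely from one laboratory to the next. That does not tell us how your assay behaves in horses, but it makes a local check worthwhile.

First, resample recovered horses. Two to four weeks after discharge is a reasonable schedule to try, adopted from dogs. Follow every horse with low total T4, including those with normal free T4, and handle all sera alike.

Next, take about 20 of those horses whose thyroid function proves normal, and calculate the fraction with normal free T4 at admission. Leave out horses with normal admission total T4, since they could conceal poor performance in the group you care about.

If that fraction approaches one, admission testing can help avoid false diagnoses. If many read low, move testing to the follow-up visit. In either case, reserve supplementation for horses with hypothyroidism confirmed after the colitis has resolved.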